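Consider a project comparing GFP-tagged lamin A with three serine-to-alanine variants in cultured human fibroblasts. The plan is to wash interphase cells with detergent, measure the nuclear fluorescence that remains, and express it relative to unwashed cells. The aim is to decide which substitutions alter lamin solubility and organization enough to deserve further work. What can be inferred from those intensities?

Start with what the microscope records. Let P and N be the background-subtracted intensities at the rim and in the interior, covering areas a and b. Total signal is aP + bN. If fractions p and n survive detergent, the retained share is

F = (paP + nbN)/(aP + bN).

Many combinations give the same F, so matching retention does not require matching distribution. Nor can washed cells supply the original distribution, since they show pP and nN. It must be measured in unextracted cells, as

R = P/N.

The two readouts do separate in GFP-lamin *C. elegans* gonads, where certain partial phosphorylation mutants extract normally but lack the usual decrease in R on entering meiosis. Whether R catches additional defects in human cells remains to be tested.

To obtain it, take a central confocal plane through each unextracted nucleus, matching expression level and cell-cycle stage. Measure P and N blind, average R within each independent culture, and compare each variant with identically tagged wild type. For these fibroblasts, collect both F and R, and pursue variants that differ in either.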